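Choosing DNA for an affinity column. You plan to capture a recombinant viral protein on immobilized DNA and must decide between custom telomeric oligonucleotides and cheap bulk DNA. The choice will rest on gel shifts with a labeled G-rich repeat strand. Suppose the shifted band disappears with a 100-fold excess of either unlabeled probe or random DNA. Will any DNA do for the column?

That gel cannot choose your ligand, because it leaves sequence preference open. Human herpesvirus 6B U94, fused to maltose-binding protein, gives the same pattern in vitro. Yet by surface plasmon resonance (SPR) it binds the C-rich strand roughly 100 times more tightly than the G-rich strand and does not detectably bind a scrambled strand. The assay conditions differ, and the cause of the disagreement is unknown. For another protein, check as follows.

1. Obtain biotinylated versions of both strands and the duplex, with scrambled controls of the same length and composition. Include a series that varies repeat number at fixed length.
2. Immobilize about 60 response units of each on an SPR chip. A carefully titrated gel is a reasonable alternative.
3. In buffer with 0.1 M NaCl, inject a blank and then 50, 100, 200, 400 and 800 nM protein. Allow three minutes for association and ten for dissociation, and shift the range to bracket each dissociation constant (Kd).
4. Fit plateau responses to R = Rmax × P/(Kd + P), where P is protein concentration. Without a plateau, lengthen the injection or fit the kinetics.
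5. Run the tag alone, plus a binding-site mutant if you have one.
6. Calculate ratios of apparent Kd values, giving a lower bound on Kd where binding is undetectable. Judge the duplex against its own scrambled control.

If chip and gel conflict, label each strand in turn and titrate identical and scrambled competitors from 1- to 100-fold at subsaturating protein, with and without 0.1 M NaCl. Much weaker competition by scrambled DNA indicates a preference, which is condition-dependent if it needs salt. Equal competition throughout suggests nonspecific binding in those conditions.

Hold the order until you have these affinities, then choose the ligand and loading buffer from them.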